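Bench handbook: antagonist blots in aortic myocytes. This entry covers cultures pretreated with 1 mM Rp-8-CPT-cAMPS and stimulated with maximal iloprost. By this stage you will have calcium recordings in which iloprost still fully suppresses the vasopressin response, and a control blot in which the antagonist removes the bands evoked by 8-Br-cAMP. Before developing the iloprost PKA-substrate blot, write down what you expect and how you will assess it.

These data arise from different portions of the cell's PKA. Calcium suppression can run on one small, saturated pool, while the bands come from substrates throughout the cell.

1. Write down "partly reduced." Intact calcium suppression cannot promise intact bands, because each readout has its own reserve. Nor does losing the analog bands mean the iloprost bands will vanish.

2. Match the analog dose to iloprost by band intensity, so that unequal stimulation does not distort the comparison.

3. Include untreated and antagonist-only lanes. You need these baselines to calculate inhibition as 1 − (gain over basal with antagonist)/(gain over basal without).

4. Record full iloprost curves for both assays. A competitive antagonist can move the calcium curve a few fold without lowering its plateau.

5. Keep blots that show weaker bands beside unchanged function. That combination is expected and is no reason to suspect a failed experiment.

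6. Repeat in independent cultures. The supporting evidence is narrow, so establish the size of the loss for this agonist yourself.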